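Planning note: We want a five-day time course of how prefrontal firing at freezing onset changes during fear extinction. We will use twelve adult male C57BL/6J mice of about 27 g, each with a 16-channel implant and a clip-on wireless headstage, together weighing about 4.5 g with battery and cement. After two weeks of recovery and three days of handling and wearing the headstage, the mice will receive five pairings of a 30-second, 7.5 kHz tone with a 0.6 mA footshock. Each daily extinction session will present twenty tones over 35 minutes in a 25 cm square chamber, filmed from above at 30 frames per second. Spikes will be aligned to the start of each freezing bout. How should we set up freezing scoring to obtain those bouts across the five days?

Our natural starting point is to have software call freezing whenever motion stays below a threshold for a second, so let's see what could fool it. We have no swinging cable, and we can mask any headstage light. At 30 frames per second, each frame lasts 1,000/30, or about 33 ms, which is adequate for firing changes over hundreds of milliseconds.

But is a motionless mouse necessarily freezing? Ours carry 4.5/27, or about 17% of body weight, on their heads. That is a heavy load, and three days of wearing the headstage doesn't establish that they can carry it comfortably for 35 minutes. They may rest with their heads on the floor or against a wall, which could look just like freezing from above.

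That error might also grow as fear declines. We could end up aligning spikes mostly to freezing on day one and increasingly to resting on day five, then calling the difference extinction. A longer minimum bout won't help, because rests are long too. Keeping to tone periods helps only partly, since a tired mouse can rest through a tone. We need to see posture.

So let's use overhead motion only to nominate bouts of at least one second, with one threshold held across days, and add a side camera synchronized with the overhead video and spike clock. A scorer blind to day and firing should accept bouts with a rigid posture and unsupported head, reject slumped or supported ones, and mark onset at the first still frame. Ambiguous bouts stay out of the alignment.

Before conditioning, we should film a full 35-minute session with the headstage on, and lighten the assembly if heads droop or mobility suffers. We can be fairly confident of getting clean onsets this way, though fewer by day five. How much resting the load will cause remains unknown until we look.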